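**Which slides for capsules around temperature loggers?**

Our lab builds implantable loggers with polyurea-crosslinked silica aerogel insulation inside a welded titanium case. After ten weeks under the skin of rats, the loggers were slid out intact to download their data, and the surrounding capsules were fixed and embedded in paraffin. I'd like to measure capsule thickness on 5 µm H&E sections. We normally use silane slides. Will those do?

**Best answer**

Yes, your silane slides will do.

Slide choice becomes a concern when the section itself contains polyurea-crosslinked silica aerogel. The material makes it through paraffin processing and sectioning, then tends to come loose from silane, Superfrost or poly-L-lysine in the early staining steps. People who need to see it beside the tissue should mount on egg albumin-coated glass.

Your aerogel was sealed in titanium and left the specimen with the logger before embedding. The blocks therefore contain ordinary fibrous tissue, which adheres well to silane, and you have no reason to change coatings.

Cut at 5 µm, dry the sections and stain them as you normally would. Orient the cuts perpendicular to the capsule wall, because oblique cuts exaggerate thickness. Measure at several consistently chosen positions, skip places torn during removal, and average the readings for each animal. If you see a central cavity, it is simply the pocket from which you took the logger.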